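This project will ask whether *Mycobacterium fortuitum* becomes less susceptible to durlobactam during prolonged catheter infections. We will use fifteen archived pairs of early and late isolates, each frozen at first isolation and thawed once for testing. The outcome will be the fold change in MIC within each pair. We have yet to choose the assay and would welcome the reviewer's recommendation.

Drift during laboratory passage is a natural concern, but freezing at first isolation keeps it small.

The proposal does, however, treat fold change as independent of how it is measured. Growth conditions can alter the gap between two strains as well as their absolute values, so the choice of assay may decide the finding.

The default would be broth microdilution. In *M. abscessus*, that method shrinks the more than sixteenfold agar shift caused by PonA1 loss to twofold or nothing. Nobody knows why, so the same behaviour in *M. fortuitum* is only a suspicion, but it would make resistant isolates look unchanged.

I recommend agar dilution, with broth run alongside to test that suspicion. Begin with 7H10 and doubling durlobactam concentrations from 1 to at least 128 mg/L. Apply 15 µL spots at an OD600 of 0.05, including a reference strain and drug-free wells, and validate a five-day reading for this species. Count an independently repeated fourfold rise on agar as reduced susceptibility, even if that pair's broth MICs are identical.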